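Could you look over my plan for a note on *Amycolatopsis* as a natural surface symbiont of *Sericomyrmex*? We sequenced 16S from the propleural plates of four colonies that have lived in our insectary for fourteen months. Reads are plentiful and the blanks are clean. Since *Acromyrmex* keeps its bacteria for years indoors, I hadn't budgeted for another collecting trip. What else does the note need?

It needs wild ants. Captive attines can pick up cuticular Actinobacteria, probably because their glands also feed newcomers, and real colonization produces plentiful reads with clean blanks. Stability in *Acromyrmex* cannot vouch for *Sericomyrmex*.

Preserve newly emerged workers and foragers as you excavate several nests. Sequence their plates and guts separately, since whole bodies cannot establish a surface location. If wild plates consistently carry *Amycolatopsis*, your claim stands. If adequate sampling finds none, report probable laboratory acquisition. Until then, write that these ants can host it and that their natural status is unknown.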